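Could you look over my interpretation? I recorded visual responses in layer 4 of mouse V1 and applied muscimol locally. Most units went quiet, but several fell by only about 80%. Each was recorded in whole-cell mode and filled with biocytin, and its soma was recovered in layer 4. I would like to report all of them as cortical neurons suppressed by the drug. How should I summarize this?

Go ahead and report them as cortical. An 80% drop is ambiguous in extracellular recordings, where a unit still firing among nearly silent neighbors may be a thalamic axon. Evidence for that varies between labs, so with such data you would check for a slow, broad second peak and silence the thalamus. Your recovered somata already establish where these spikes came from. Divide each cell's rate after muscimol by its baseline rate, plot the paired rates, and describe the cells that kept firing as incompletely suppressed.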